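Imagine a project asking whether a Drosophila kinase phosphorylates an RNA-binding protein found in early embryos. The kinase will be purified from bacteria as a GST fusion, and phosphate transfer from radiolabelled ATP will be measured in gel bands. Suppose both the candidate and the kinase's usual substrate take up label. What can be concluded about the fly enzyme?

Declaring a new substrate would confuse the kinase with its preparation. Each band arises from kinase, tag and anything co-purified, and substrates can depend on these differently. Human VRK1, stripped of GST, labels BAF normally but no longer detectably labels free histone H3. The fly enzyme might or might not follow suit.

Separating tag dependence from general activity loss therefore takes four parallel reactions: fusion and cleaved kinase, matched in molarity, on each substrate, read below saturation. Accept the candidate only when the cleaved kinase also labels it.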